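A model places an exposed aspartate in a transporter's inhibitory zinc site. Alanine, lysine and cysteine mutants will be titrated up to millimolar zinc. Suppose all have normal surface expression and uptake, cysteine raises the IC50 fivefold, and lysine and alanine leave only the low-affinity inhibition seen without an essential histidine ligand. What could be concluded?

Model answer: Some of this evidence comes from introducing new chemistry, which can disturb inhibition even at a position that never touches the metal. That can produce false assignments when modest lysine or cysteine effects are used to excuse an alanine mutant that behaves normally. Laboratories' experience of this is mixed, so check the alanine result in each case.

Here alanine eliminates high-affinity inhibition in an otherwise working transporter, leaving no negative result to excuse. The ordinary reading stands: the aspartate is required for high-affinity inhibition, which supports the predicted contact as far as mutagenesis can. The lysine and cysteine results agree, but the loss with alanine carries the conclusion.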